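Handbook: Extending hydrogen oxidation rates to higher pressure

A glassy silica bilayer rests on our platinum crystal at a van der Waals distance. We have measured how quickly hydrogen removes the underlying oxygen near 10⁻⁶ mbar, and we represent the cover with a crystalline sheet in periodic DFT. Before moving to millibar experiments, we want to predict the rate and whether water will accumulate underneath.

A glassy, physisorbed cover has no established ring position above the reacting sites. Any single model assumes one behavior, although sliding can change water escape by many orders of magnitude.

1. Generate two pathways from one optimized geometry to test that assumption. Free the silica entirely in the first. In the second, restrict its atoms to vertical motion, which still permits lifting. Relax adsorbates and upper metal layers throughout.
2. Calculate nudged elastic bands for hydrogen entry, reaction and water escape, crossing both silica layers, since either crossing may be slow. Use bare platinum as a reference.
3. Apply k = (k_BT/h) exp(−ΔG‡/k_BT), with area and pressure factors. Solve each pathway separately at both pressures, because rate control may change.
4. Perturb forward and reverse constants together to locate controlling steps without altering equilibria.
5. Estimate water coverage as formation rate per site divided by the escape constant. Values approaching one indicate trapping.
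6. Report disagreements as ranges. The extrapolation is uncertain, so check both models against existing rates and an intermediate pressure.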